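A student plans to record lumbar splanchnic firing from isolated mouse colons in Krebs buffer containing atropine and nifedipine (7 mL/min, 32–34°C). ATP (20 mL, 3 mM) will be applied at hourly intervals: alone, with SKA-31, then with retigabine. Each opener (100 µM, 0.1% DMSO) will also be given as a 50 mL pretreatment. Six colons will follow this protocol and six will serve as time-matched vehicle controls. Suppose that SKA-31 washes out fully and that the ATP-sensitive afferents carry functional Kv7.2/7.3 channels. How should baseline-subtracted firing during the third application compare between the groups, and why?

The third ATP response should be smaller in the retigabine group than in the vehicle controls, with a lower baseline-subtracted peak and fewer evoked spikes.

ATP excites these afferents through purinergic receptors. Retigabine shifts Kv7.2/7.3 activation to more negative voltages, increasing potassium current near rest, so the same stimulus is less able to drive repetitive firing. At 100 µM, with about seven minutes of pretreatment, exposure should be ample.

Repeated ATP applications could cause some desensitization, but the hourly gaps allow recovery, and the controls are also on their third application. Since SKA-31 has washed out and DMSO is matched, the difference between groups can be attributed to retigabine.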